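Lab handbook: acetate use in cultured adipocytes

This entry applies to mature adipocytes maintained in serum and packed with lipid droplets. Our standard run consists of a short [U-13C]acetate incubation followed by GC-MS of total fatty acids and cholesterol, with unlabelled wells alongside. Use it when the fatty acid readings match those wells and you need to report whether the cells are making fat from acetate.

Flat readings can arise when new fatty acids mix into a huge store carrying natural 13C, so they cannot establish that synthesis has stopped.

1. Divide independently estimated tracer carbon incorporation by pool carbon, because this predicts the excess enrichment.
2. If that approaches control scatter, use [1-14C]acetate, because its natural background is negligible.
3. Transesterify, isolate methyl esters by thin-layer chromatography and count them, because sterols also take up label.
4. Divide dpm by medium dpm per nmol of acetate, because retained amount is unaffected by dilution in the store.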